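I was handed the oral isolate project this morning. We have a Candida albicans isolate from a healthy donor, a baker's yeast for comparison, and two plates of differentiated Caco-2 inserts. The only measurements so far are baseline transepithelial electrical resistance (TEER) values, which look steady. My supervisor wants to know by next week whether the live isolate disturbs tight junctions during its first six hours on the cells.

Most people would keep taking TEER readings and wait for a drop. But live yeast generally lift resistance for about the whole window I care about, perhaps because they settle and multiply on the monolayer. Junctions can be deteriorating underneath that lift, so I could call a damaging isolate harmless. I have no accepted factor to subtract. Tracer movement will have to carry the answer.

First, I'll use the baselines to select sound inserts. I'll assign medium alone, the isolate and the baker's yeast, with both organisms at 0.1 and 10 yeast per cell. If resistance climbs with dose for both, that will suggest a nonspecific effect.

Next comes the essential measurement. Lucifer Yellow goes into every apical chamber at 1 mg/mL at the moment of dosing. I'll read basal fluorescence, F, straight away and every hour, with 425 nm excitation and 540 nm emission. I must continue to at least hour seven, since dye takes time to build up and an early negative would be inconclusive. A pilot will fix my final time point.

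I'll then compute 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Replicates convincingly above 100 mean a leak, and those below it favor tightening.

On parallel inserts, I'll measure cell death over the same period, because dead cells would let dye through too. I'll blot membrane-enriched extracts for occludin and ZO-1 at two, four and six hours, and look for gaps, broadening or zigzags in ZO-1 staining. If dye and proteins agree against the meter, I'll believe them.

To ask about secreted factors, I'll treat separate inserts with sterile-filtered supernatant. With no yeast cells present, TEER is appropriate, read immediately and around 90 minutes later against pH-matched medium.

The evidence for this bias comes from only a few species on static, mucus-free Caco-2 cultures, so my own controls matter. I would still take a later fall in resistance seriously.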